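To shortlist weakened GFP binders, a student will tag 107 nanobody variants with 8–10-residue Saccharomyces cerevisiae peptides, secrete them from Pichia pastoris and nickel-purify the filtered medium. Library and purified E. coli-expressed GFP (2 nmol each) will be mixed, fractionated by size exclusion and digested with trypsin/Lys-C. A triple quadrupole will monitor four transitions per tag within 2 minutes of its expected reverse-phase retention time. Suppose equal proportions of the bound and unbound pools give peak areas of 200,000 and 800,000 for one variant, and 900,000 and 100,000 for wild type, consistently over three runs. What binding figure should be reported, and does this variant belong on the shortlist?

I'll start by comparing each tag with itself, since different peptides ionise with different efficiencies. Equal proportions of the pools were measured, so the variant's bound fraction is 200,000 out of 1,000,000, or 20%. Wild type gives 900,000 out of 1,000,000, or 90%.

I do wonder about using Saccharomyces peptides in another yeast. A conserved Pichia protein could release an identical peptide and inflate the unbound signal. But to make a true 90% binder look like this, it would have to supply about 780,000 of the 800,000 unbound counts. It would need to share the sequence, reach the medium, survive nickel purification and elute with free nanobody at several times the variant's abundance. That seems very unlikely, and an unrelated peptide would struggle to match four transitions within the retention window.

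Could GFP peptides suppress the tag's signal in the bound pool? Somewhat, but the bound-to-unbound ratios are 0.25 and 9, a 36-fold gap. I wouldn't expect differential suppression anywhere near that in digests of purified proteins.

I also notice that GFP is only equimolar with the library, so variants compete for it, and weaker complexes may dissociate on the column. That can magnify an affinity difference, so I wouldn't convert these percentages into dissociation constants. It still picks out weaker binders, which is the aim.

I would report 20% bound for the variant, against 90% for wild type under these conditions, or about 0.22 of the wild-type bound fraction. It belongs on the shortlist.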